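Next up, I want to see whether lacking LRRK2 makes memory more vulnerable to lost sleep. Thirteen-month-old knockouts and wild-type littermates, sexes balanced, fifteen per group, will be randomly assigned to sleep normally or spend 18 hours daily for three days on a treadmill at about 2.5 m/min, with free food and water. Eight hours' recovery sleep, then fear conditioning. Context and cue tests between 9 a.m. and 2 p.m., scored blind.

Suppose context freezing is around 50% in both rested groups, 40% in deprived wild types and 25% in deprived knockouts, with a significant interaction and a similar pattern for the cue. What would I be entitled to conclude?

Let's put the two drops side by side: deprivation costs wild types 10 percentage points of freezing and knockouts 25. We need to ask whether anything besides memory could produce that extra 15.

Freezing is immobility, so altered activity or anxiety could move it. But a general knockout effect should appear in the rested animals, which match, and a general treadmill effect should appear in both genotypes. We would need substantial hyperactivity or blunted fear specific to deprived knockouts, lasting through recovery sleep and into testing. That is possible, but nothing here points to it, and lingering fatigue would tend to increase immobility. We can check it in the recordings by comparing movement before the first shock, reactions to the shock and freezing before the test tone.

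Then we have the walking itself. At 2.5 metres per minute for 18 hours, the animals cover up to 2.7 kilometres daily. That is a slow pace and a distance within the range of voluntary rodent wheel running, so severe exertion is an unlikely explanation. Forced movement does bring some stress, which we cannot fully separate from lost sleep. That limits what we say about mechanism, and a second deprivation method would test how general the effect is.

So, with unremarkable baseline movement and shock responses, we can conclude that lacking LRRK2 makes fear learning and memory more vulnerable to this sleep-deprivation regimen in thirteen-month-old animals, with no evident deficit when rested. The significant interaction is the evidence we need for that. Because deprivation came before training, we cannot separate poorer acquisition from poorer consolidation, and because cue freezing falls too, we should not call the effect specific to the hippocampus.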